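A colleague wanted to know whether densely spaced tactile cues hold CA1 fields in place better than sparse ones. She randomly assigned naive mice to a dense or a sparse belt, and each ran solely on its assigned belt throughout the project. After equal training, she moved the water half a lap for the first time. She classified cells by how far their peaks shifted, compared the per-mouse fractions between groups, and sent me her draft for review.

My first question about any comparison of belts is what each animal ran on beforehand. When mice repeat a task in a second environment, their place cells can become mostly goal-referenced and remain so after equal training. An apparent belt effect may then be an order effect. Support for this is slim and varies between labs, so anyone who switches belts should check it on their own rig by retesting at matched lap counts.

Her mice never switched. Both groups were measured in their first environment, with the same amount of practice and the same reward history, so her direct comparison stands.

I therefore reviewed the analysis as usual. She took d = min(|Δ|, L − |Δ|), for peak change Δ and belt length L, among cells reliable in both blocks. She obtained the tolerance w from a fixed-reward session, calling d ≤ w space-referenced and d ≥ L/2 − w goal-referenced. She reported the intermediate cells too. I told her to proceed and to interpret any reliable group difference as an effect of cue density.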